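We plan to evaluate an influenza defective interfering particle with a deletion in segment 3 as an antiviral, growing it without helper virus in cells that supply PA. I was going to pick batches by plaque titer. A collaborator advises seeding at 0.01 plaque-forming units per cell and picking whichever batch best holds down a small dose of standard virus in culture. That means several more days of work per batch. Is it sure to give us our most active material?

Yes, choosing by suppression will identify the most active of your batches against that challenge in culture, within the precision of the assay, because it measures the activity itself. What is not assured is that 0.01 will be the best input for your construct.

Choosing by titer can leave you with weak material and no warning. For DI244, a segment 1 deletion grown in MDCK cells supplying PB2, an input of 0.0001 gives ordinary plaque and hemagglutination titers but much less interfering RNA and over tenfold poorer suppression. Particles missing the defective segment may be multiplying, though selection by activity works whatever the reason. The effect is established for that system against one influenza strain, so test yours without assuming it is exempt.

1. Set up parallel production cultures at 0.1, 0.01, 0.001 and 0.0001 plaque-forming units per cell.
2. Follow each by plaque assay on your PA cells and harvest it at its own peak, since titers then decline.
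3. Add 125 μL of each harvest per million cells that do not supply PA. Use replicate wells and include a medium-only control.
4. Add standard virus at a multiplicity of 0.01. This matters most in the assay, because a challenge of 10 conceals batch differences.
5. Collect supernatants at 24 hours and count plaques on cells without PA, where the defective particles cannot form them.
6. Divide the control yield by each treated yield and rank the batches by that ratio.

Do not substitute an RNA ranking to save time. DI244 made at 0.1 has about as much interfering RNA as that made at 0.01, but suppresses less well. Spend the extra days, keep the strongest suppressor, and adopt its input for routine production, using 0.01 if it ties for first place.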